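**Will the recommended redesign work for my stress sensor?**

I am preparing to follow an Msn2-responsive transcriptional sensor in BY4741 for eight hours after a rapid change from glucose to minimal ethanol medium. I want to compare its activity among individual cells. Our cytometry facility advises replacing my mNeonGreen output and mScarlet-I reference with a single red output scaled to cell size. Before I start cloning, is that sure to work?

**Without the change.** This shift makes mNeonGreen dimmer and more variable even under a constitutive promoter, whereas mScarlet-I stays robust. Cells with equal sensor activity can then give different ratios.

**Answer.** Yes, the redesign removes that error, because green no longer enters the calculation. This holds whether the dimming comes from quenching in the subset of cells that acidify or from protein damage or breakdown, which remains an open question. The readout has been put to use at the bench, but has had no direct accuracy comparison with two-colour normalisation. Your particular sensor and the size reference each need checking.

**Procedure.**

1. Replace the output with mScarlet-I and remove the constitutive red gene. This suits a transcriptional sensor like yours, whereas a FRET sensor cannot simply be converted.
2. Apply a known stimulus, such as salt stress in glucose medium, and confirm the response. Changing the fluorophore can alter sensor behaviour.
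3. Grow three cultures that express both proteins from matching constitutive promoters. Move part of each into minimal ethanol medium. Wash the remainder identically and return it to ample glucose.
4. Record single-cell green, red and forward-scatter height (FSC-H) before the move, at 4 hours and at 8 hours. These controls expose a faulty readout but do not identify the mechanism.
5. Leave propidium iodide out of any dead-cell staining, as it appears in the red channel.
6. For each single sensor cell, divide red fluorescence height by FSC-H. Size serves as the reference because constitutive expression scales with it. Do not take a flat red signal as proof of continued expression, since old protein can linger.

**Decision.** Should the control ratio remain a single narrow peak at its pre-shift value, you can retain your two-colour sensor. Should red also become uncoupled from size, use neither readout. When green weakens or broadens and red still scales with size, run the experiment with the revalidated red sensor and report red/FSC-H.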